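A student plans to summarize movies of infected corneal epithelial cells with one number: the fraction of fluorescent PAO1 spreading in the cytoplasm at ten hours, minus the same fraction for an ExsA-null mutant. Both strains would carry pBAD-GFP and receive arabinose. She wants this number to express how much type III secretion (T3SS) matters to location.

Write the difference as D = f(wild type) − f(null). The null remains vacuolar, so D is essentially the wild-type fraction.

That term is smaller with induced pBAD-GFP than with a T3SS-promoter GFP reporter. Induction lowers secretion in broth and quite likely restrains spread inside cells, pulling D too low.

The reporter needs no inducer, but drops T3SS-off bacteria from the denominator, perhaps nudging D upward. She should therefore use it for wild type, define that fraction among T3SS-expressing bacteria, and keep induction for the null, which cannot activate the reporter.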